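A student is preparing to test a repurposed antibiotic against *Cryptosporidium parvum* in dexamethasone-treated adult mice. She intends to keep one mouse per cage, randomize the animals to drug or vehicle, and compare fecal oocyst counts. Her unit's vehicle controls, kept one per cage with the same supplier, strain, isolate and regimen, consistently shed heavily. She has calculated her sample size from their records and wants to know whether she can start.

**1. When can individual caging spoil such an experiment?**

It does so when it weakens infection so much that many controls shed little or nothing, leaving no room to show a drug effect. Housing in fours, with brief separation for sampling, is then the remedy.

**2. Does that concern apply here?**

No. Her unit's controls already shed heavily while living alone, and her sample size reflects those conditions.

**3. How should she proceed?**

She should start as planned, treat each mouse as an independent replicate, and make the routine check of control shedding before comparing arms.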